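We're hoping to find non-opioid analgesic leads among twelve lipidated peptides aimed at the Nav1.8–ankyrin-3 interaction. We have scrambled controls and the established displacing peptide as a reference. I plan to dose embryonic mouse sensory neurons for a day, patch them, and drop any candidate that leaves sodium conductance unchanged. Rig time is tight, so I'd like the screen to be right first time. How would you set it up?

Add cAMP stimulation before you drop anything. Your current screen would fail even the reference peptide, which has no detectable effect on conductance in unstimulated embryonic mouse neurons but cuts it by roughly a third in stimulated ones.

1. Apply each peptide or scramble at 30 µM for 24 hours.

2. Stagger the dishes so that each finishes 30 minutes in 250 µM 8-Br-cAMP at 37°C just before you patch it.

3. Obtain whole-cell maximum conductance in 500 nM tetrodotoxin, always against scramble stimulated the same way that day.

4. Inspect capacitance before ranking. Stimulated, peptide-treated cells can have more of it, making conductance per picofarad look more reduced than it should.

Whether your new peptides share the reference's dependence on cAMP is not yet established. Split the same cultures to run them with and without the analog, and compare percentage reductions from the matching scramble. A clearly greater reduction with it shows that an unstimulated screen would underrate that candidate. Let no lead be eliminated until you have its stimulated result.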